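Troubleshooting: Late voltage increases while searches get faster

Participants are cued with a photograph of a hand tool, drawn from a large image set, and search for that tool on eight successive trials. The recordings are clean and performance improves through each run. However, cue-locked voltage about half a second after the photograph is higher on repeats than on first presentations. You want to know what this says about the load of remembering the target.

Likely cause: A negative slow wave is getting smaller. Photographs can produce this wave in the interval normally assigned to the late positive component (LPC), and the wrong name turns a reduction into apparently heavier load.

Diagnosis: Confirm an averaged-mastoid reference and a 200 ms pre-cue baseline. Collapse the eight presentations, view Fz, Cz and Pz separately, and map 475–700 ms. Look for sustained negativity over frontocentral scalp. Retain the LPC label if you instead find centroparietal positivity.

Remedy: For the negativity, replace peak or rectified-area scores with each participant's signed Cz mean over that interval. Test repetition by ANOVA with Greenhouse–Geisser correction, without merging the first two presentations. Report a positive later-minus-first difference as a reduced wave. Quantify the N2 (200–250 ms) and N400 (350–450 ms) independently, since one broad window would blend all three.

Caution: This explanation has had little testing and may fail when a few photographs are constantly reused. Recheck the map for each image set, and do not equate amplitude directly with load.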